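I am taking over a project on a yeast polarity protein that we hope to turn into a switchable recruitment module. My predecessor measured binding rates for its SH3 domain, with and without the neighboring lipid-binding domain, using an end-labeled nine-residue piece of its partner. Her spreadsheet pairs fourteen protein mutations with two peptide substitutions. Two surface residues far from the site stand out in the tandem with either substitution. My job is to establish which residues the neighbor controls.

First I need to repeat the key measurements with a longer stretch of the natural partner, in both constructs. Each coupling in that spreadsheet belongs to a complex containing one particular fragment and its dye. With more native sequence, strong distant couplings may disappear and the two maps may converge. Seeing the same residues with both substitutions is tempting, but both were made in the same fragment. A quick check that a longer peptide binds equally well would not settle it either. I need complete cycles.

1. I will order a peptide of around eighteen residues, with matching label and substitutions. To save protein, I will test the two standout residues and three whose couplings are near zero, at both lengths.

2. I will inspect the traces before comparing numbers, since a short labeled peptide can show two conformations where a longer one gives a single phase. Each Kd = koff/kon must use rates from the same conformation, and I will record my choice.

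3. My coupling will be RT ln[(Kp × Kl)/(Kw × Kpl)]. The subscripts denote mutant protein (p), mutant ligand (l), neither mutated (w) and both mutated (pl). I will note that negative means a more-than-additive loss of binding.

4. For every residue and peptide, I will calculate tandem minus isolated, repeat several whole cycles and carry the errors through. Anything below roughly 0.2–0.3 kcal/mol will not persuade me, even with careful kinetics.

5. I will then compare lengths. A difference present at both supports an influence of the neighbor across these ligands. One that disappears gets reported as specific to the labeled nine-residue complex.

Disappearance would not prove an artifact. Extending the labeled end also moves the dye, and I would need competition with unlabeled peptides of both lengths to distinguish the causes. There is too little evidence to predict the size or direction of any change for this domain.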